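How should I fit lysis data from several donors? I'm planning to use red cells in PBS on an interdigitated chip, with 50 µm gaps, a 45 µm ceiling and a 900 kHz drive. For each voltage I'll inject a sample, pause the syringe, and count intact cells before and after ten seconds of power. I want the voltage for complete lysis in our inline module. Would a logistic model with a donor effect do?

Best answer: Any such fit assumes that the dial setting represents what the cells receive. That fails when a stimulus has hot and cold spots and itself moves things into the cold ones. The survivors look resistant when they have merely been relocated.

During your pause, negative dielectrophoresis will deposit cells on the electrode centres, away from the intense edge fields. They can sit there intact at voltages that lyse every cell in a moving stream. Your model would overestimate the requirement, or extrapolate wildly from flat data.

Collect the data with the syringe running. For each donor, begin near 1–2 mm/s at your top voltage, wait several transit times, and compare outlet with inlet. Complete lysis means that cells go in, none come out, and none build up inside. Reduce by roughly 1 V per run until survivors show, cooling in between and excluding runs near 50 °C. Confirm the last successful setting with an effluent count, and repeat at several speeds. Then model threshold against speed, with your donor effect, and read off the voltage at the module's working speed.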